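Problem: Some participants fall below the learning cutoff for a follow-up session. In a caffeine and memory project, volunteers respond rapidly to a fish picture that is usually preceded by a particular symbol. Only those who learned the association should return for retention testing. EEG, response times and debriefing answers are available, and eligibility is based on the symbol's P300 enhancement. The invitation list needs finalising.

Most people would drop the low scorers, but these may know the symbol and rarely prepare after it. Check first, since findings differ between labs. Among volunteers who reported the rule, pair each person's high- and low-probability trials by response time, within 5, 10 and 15 ms, and average the high-minus-low P300 differences. Then subtract the slowest third's amplitude from the fastest third's within high-probability trials. If pairing removes the enhancement and the speed split restores it, your cutoff probably selects for cue use. Base invitations on debriefing or a forced-choice test instead.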